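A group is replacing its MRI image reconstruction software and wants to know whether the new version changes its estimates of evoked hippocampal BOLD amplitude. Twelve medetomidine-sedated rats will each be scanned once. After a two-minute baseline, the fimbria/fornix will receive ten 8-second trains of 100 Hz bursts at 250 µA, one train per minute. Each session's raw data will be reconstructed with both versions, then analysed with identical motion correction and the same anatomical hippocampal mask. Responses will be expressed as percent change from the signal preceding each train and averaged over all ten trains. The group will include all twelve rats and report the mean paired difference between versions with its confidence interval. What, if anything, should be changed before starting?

The quantity of interest is the difference between two reconstructions of the same raw data. Each rat therefore supplies exactly the same physiology, electrode placement and head movement to both versions, which removes most of the usual worries about stimulation experiments.

Driving the fimbria/fornix at 100 Hz could provoke afterdischarges, and responses to later trains might be smaller than the first. A minute may also be too short for full recovery, which would shift the signal preceding the next train. Those risks would matter for a claim about the response to an isolated train. Here both versions receive the same ten responses and the same baseline periods, so adaptation cannot create a software difference. Drift in medetomidine sedation is shared in the same way.

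The versions might scale image intensity differently, but percent change cancels a simple multiplicative factor. Changes in offset, smoothing or noise floor would not cancel, and those are among the effects the group wants to capture. Similarly, identical motion correction could return slightly different estimates from the two image sets, but that would be a real consequence of switching software. A changed orientation or voxel grid could misplace the common mask, although nothing here suggests one and it should be evident when the mask is applied.

Averaging the trains within each animal correctly leaves twelve independent paired differences. Including every rat avoids selecting animals by their response under one version. Twelve is a modest number, but precision depends on the spread of the paired differences, which I expect to be much smaller than the spread of amplitudes between animals. The confidence interval will show how large a change remains compatible with the data, which is more useful for this decision than a significance test alone.

I would start the study as planned, without changes. I am confident that it gives a fair estimate of how the new software alters measured hippocampal amplitude under this acquisition and stimulation protocol.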